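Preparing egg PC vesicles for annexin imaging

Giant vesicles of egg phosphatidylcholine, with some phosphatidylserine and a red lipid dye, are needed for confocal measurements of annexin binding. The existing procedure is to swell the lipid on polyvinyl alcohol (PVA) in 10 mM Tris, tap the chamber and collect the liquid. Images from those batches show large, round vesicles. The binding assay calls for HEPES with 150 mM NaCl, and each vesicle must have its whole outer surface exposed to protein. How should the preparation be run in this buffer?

Use a sparse lipid coat and replace tapping with gentle pipetting. In dilute Tris, vesicles form separate, closed spheres that a tap sets free. Near 150 mM NaCl they still grow large, but as crowded hemispheres attached to the PVA, and tapping dislodges them in tightly packed clusters.

Procedure:

1. Plasma clean the glass, spin coat it with 5% PVA (molecular weight about 145,000) and dry it at 50°C for 30 minutes.
2. Apply the lipid thinly and evenly so that vesicles have room to grow apart. Begin with 5 µl of a 1 mg/ml solution on a circle 22 mm in diameter. For another size, the volume in µl is 1.3 × area in cm² ÷ concentration in mg/ml.
3. Keep the glass under vacuum for at least two hours.
4. Swell in 1 ml of the salt buffer for about an hour.
5. Hold a pipette tip just above the film and gently draw 200 µl in and out. Do not tap.
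6. Treat the viewing chamber with 3 mg/ml beta-casein for five minutes to prevent bursting, then move the suspension into it with a cut tip.

Assess the transferred sample, which should contain individual, clean vesicles roughly 10–100 µm across.

If you see bunches of touching rings, deposit less lipid and protect the chamber from knocks. Do not sonicate, since even a few seconds leaves smaller vesicles with inner tubules and adhering debris. If vesicles are small or contain tubules without sonication, pipette more softly.

This advice comes from qualitative images of DOPC, and a charged egg lipid mixture may behave differently. Before adding annexin, prepare two matching chambers, tap one and pipette the other, and count the single, clustered and defective vesicles from each.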